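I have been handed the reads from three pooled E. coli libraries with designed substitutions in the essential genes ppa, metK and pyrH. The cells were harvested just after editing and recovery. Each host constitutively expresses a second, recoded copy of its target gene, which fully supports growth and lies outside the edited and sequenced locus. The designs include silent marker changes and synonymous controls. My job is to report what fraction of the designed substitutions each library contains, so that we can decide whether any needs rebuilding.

Cells that lose an essential function can stay detectable well after editing, and how long they linger depends on the gene. That matters when presence is taken as proof that a variant works. If these cells relied on the edited copy and I were comparing tolerance, I would grow them for about 15 more generations, or longer, until losses had flattened in every library.

Here, though, the second copy keeps supplying working enzyme. An inactivating edit does not deprive its cell of anything essential, so there is no backlog of doomed cells to clear. Presence tells me that an edit was made, which is exactly what I was asked. More passages would cost time and risk losing rare variants by chance.

I will use the recovery reads as they are. I will compare the libraries at similar depth per variant, count substitutions that appear together with their silent markers, and divide by the number designed. The synonymous controls give me a second estimate. I will label the result as editing coverage and recommend rebuilding any library with large gaps.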